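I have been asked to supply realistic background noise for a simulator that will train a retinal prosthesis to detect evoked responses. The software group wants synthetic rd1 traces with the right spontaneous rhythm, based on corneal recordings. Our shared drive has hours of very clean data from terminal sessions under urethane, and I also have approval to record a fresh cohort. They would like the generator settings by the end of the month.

I should record the fresh cohort under ketamine/xylazine and take the settings from that. The stored data are tempting, but urethane turns the rd1 rhythm into a nearly pure tone at 7-8 Hz, only about 1 Hz wide. With ketamine/xylazine I expect 10-15 Hz and a width near 5 Hz, and that frequency agrees with isolated retina. A detector trained on the urethane version would learn to ignore a slow, predictable wave, then could mistake faster, irregular bursts for responses.

Could I just shift the old spectra upwards? That would leave them about 4 Hz too narrow. Nor can I blame the terminal preparation, because paralysis and ventilation do not cause the shift. I will keep those files out of the training set.

I will induce with 87.5 mg/kg ketamine and 10 mg/kg xylazine intraperitoneally, check depth regularly and add 10% of the ketamine dose before the hour ends. I must leave out diazepam, which would almost remove what I am measuring. These mice can breathe unaided, as the 1-3 Hz artefact is far enough away.

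After fixing the head and taping back the whiskers, I will record corneal signals in darkness at 0.1-500 Hz, sampled at 2 kHz. I will filter five-second epochs at 1-45 Hz, drop contaminated ones and average the spectra per eye. Then I will fit log power with an aperiodic background and Gaussian peaks. The mean gives my centre, and 2.355 times the standard deviation gives my full width at half maximum. I need to see no such peak in healthy controls and no link to breathing or pulse.

The generator gets the fitted background, the median centre and width, and their spread between animals. Evidence for this anaesthetic choice is slim and includes no awake mice, so I will leave the settings editable and ask for a check against awake recordings when possible.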